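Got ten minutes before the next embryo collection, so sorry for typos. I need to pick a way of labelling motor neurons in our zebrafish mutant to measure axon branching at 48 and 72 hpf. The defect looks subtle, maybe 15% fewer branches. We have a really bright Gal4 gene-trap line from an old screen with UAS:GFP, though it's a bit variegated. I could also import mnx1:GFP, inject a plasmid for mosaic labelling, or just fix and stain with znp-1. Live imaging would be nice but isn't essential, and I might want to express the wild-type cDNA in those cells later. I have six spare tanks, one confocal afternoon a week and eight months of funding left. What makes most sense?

Fix and stain with znp-1. You can start this week, while importing and crossing mnx1:GFP would take months, and variegated GFP could fake or hide a 15% difference.

Stain mutants and siblings together, image the same three or four segments, and count branches blind, treating each embryo as one replicate. Start with about 20 per genotype per age across three clutches, matching stages carefully because delay also reduces branching. Fixed samples will wait for your confocal slot.

If arbors overlap too much at 72 hpf, inject an mnx1-driven membrane GFP plasmid to trace single cells, comparing the same neuron type. The same approach can deliver your cDNA later without using any tanks.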